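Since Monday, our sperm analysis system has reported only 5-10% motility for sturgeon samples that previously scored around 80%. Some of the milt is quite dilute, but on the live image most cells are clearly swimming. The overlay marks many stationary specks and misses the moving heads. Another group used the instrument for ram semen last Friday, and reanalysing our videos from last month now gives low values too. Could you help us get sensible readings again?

The ram settings are almost certainly still loaded. Old videos now scoring low puts the fault in the analysis, and the overlay shows it is counting debris and missing heads.

Save the current setup for the other group, then reload your sturgeon profile or copy the parameters from an old report. Failing that, adjust head size, elongation, brightness and contrast limits on an old video until heads are marked and specks ignored. Check the objective calibration, frame rate, maximum tracking distance and motility cutoffs too.

Confirm that several old videos return to about 80%, then reanalyse everything since Monday. If only new recordings still fail, check the phase ring, illumination and camera settings. Dilute milt is normal for sturgeon. Save a named, locked profile and keep one reference video to run before each session.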